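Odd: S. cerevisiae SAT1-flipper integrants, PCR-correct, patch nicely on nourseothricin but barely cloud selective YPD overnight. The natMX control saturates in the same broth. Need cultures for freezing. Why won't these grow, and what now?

Freeze from plates. With the usual MAL2-driven flipper, S. cerevisiae can grow poorly in nourseothricin broth despite growing well on agar, so your clones are probably fine. The promoter leaks even on glucose, so FLP probably keeps excising the cassette and generating sensitive cells, though that explanation is unproven. Your natMX control has a stable marker.

Grow a 2 × 2 cm patch from one colony per clone on your selective agar for one to two days, scrape into 15% glycerol and freeze at −80°C. Revive on selective agar too, and avoid maltose. If you need liquid, use a short culture in plain YPD and treat it as potentially mixed.

Mixed populations still pass junction PCR, so to check the stocks, plate for singles on YPD and replica onto nourseothricin. If many are sensitive, repatch a resistant colony and refreeze.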